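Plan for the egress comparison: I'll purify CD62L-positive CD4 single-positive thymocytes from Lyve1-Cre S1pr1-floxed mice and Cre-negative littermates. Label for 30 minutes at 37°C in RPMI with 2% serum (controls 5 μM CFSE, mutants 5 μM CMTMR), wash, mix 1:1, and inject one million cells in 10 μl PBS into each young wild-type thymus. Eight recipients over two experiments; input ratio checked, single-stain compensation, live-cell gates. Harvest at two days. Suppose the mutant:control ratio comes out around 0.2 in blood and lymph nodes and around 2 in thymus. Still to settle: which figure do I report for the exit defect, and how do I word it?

I'm borrowing a labelling method that suits mature lymphocytes, so I need cells that tolerate dye and barely divide. CD62L-positive CD4 single-positives are nearly mature and should qualify over two days.

Could the dyes explain the result, since each tracks one genotype? CMTMR toxicity would deplete mutants everywhere, yet they are enriched in thymus. A dye would have to inhibit exit several-fold while sparing survival, which is unlikely at these routine doses. A dye swap would confirm that, but I wouldn't expect it to change the reading.

Could poor lymph node entry mislead me? Mutants would then accumulate in blood, but both sites give 0.2.

The two figures also fit together. Assuming equal survival, if roughly 55% of controls and 11% of mutants leave, I get 0.2 outside and 2 inside. The thymic ratio depends heavily on how many controls have left, so it understates the defect.

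I'd report the peripheral figure, with the thymic one as support: "Two days after intrathymic co-transfer, mutant cells were about fivefold underrepresented in blood and lymph nodes (input-normalized ratio 0.2) and twofold enriched in thymus, indicating a cell-intrinsic egress defect." That describes roughly 80% lower cumulative output, rather than an exit rate.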